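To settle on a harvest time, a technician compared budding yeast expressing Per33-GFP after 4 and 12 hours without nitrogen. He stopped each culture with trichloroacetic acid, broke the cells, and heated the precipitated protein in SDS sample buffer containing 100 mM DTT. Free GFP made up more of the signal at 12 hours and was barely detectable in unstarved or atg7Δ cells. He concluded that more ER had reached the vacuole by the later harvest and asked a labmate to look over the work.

The labmate agreed with him. She paused over the DTT, because living yeast exposed to it can lose vacuolar protease activity. ER may then enter the vacuole without releasing GFP, which can make DTT appear a weaker inducer than starvation even when it is stronger. Had he been comparing those two treatments, she would have asked for images of vacuolar delivery.

His DTT, however, was in the sample buffer. It met the proteins only after acid had killed the cells and stopped proteolysis, so it could not have changed how much reporter their vacuoles had cut. The only treatment the living cells experienced was starvation, and the atg7Δ lane showed the expected dependence on autophagy.

She told him to carry on with free GFP / (free GFP + full-length Per33-GFP), using exposures within the linear range and averaging across replicate cultures. Because free GFP builds up over time, the value describes cumulative turnover, which is just what he had claimed. The 12-hour harvest went into his protocol.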